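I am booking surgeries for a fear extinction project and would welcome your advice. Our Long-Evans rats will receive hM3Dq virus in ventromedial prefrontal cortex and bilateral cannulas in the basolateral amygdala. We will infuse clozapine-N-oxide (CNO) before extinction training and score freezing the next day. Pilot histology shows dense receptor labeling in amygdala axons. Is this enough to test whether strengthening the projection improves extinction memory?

Hold the main surgeries until you know what CNO does to this synapse. Terminal hM3Dq can reduce transmission here, so provisionally expect evoked currents in slices to drop to about two-thirds of baseline. That forecast rests on little evidence, reports from different groups conflict, and it may not apply in living rats.

To check, prepare rats with channelrhodopsin plus hM3Dq and others with channelrhodopsin alone. About six weeks later, make amygdala slices without prefrontal cell bodies. Evoke submaximal currents of roughly 100 pA at −70 mV in picrotoxin, using paired flashes at a 50 ms interval twice a minute. Follow a stable five-minute baseline with 10 μM CNO and average the closing five minutes. Evaluate 100 × (CNO − baseline)/baseline with a two-tailed test. Shrinking currents and a rising second-to-first amplitude ratio point toward lower release, provided controls are unaffected.

Only an increase justifies your present design. In that case, cross receptor expression with drug treatment and track locomotion, which can distort freezing scores. Otherwise, consider activating retrogradely targeted cell bodies, and validate that too.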